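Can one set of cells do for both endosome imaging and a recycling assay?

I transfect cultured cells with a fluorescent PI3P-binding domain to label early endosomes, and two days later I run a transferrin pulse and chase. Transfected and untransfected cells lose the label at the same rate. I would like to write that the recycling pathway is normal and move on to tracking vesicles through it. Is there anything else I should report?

That curve supports only a claim about release rate. Expressed 2xFYVE or p40phox PX domains sequester PI3P and can mimic a Vps34 inhibitor. Rab11a scatters and the pericentriolar recycling compartment disappears, yet transferrin exits on time, apparently straight from early endosomes. You could be tracking a different route, even in dim cells.

Look at the compartment itself before continuing.

1. Prepare probe-expressing cells alongside tag-only and non-binding controls (double C215S for 2xFYVE, R57Q for PX). Include untransfected neighbours.
2. Load labelled transferrin for 45 minutes, fix, and stain Rab11a and γ-tubulin.
3. Take confocal stacks, because the cluster can hide beneath the nucleus.
4. Calculate the fraction of background-corrected Rab11a in a 90-degree sector facing the centrosome and extending half a nuclear diameter. Expect about half in controls.
5. Plot that fraction, and transferrin's three-dimensional Manders overlap with Rab11a, against probe brightness.

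The probe evidence is largely qualitative and comes from fibroblasts, so let your plots decide. If no expression level matches the controls, describe the normal pathway in probe-free cells stained for EEA1.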